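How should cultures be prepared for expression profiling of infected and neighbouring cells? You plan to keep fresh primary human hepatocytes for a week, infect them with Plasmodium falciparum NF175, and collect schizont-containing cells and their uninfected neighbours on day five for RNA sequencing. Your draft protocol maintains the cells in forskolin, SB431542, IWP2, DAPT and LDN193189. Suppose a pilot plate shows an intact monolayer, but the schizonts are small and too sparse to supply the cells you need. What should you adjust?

Check first: Look at the medium. In primary human hepatocytes infected after about a week in culture, this five-compound cocktail poorly supports the number and size of P. falciparum schizonts. It is a tempting choice for host profiling because it is known for preserving differentiation, and three of its ingredients each benefit the parasite when given alone. Neither fact makes the full mixture a good infection medium.

Remedy: Replace the cocktail with a single additive.

1. Set up the next plate with serum-free Williams' E and B27 as the base medium.
2. Decide what limits your experiment. If you need more infected cells, use either DAPT at 5 µM, which increases numbers and size, or SB431542 at 10 µM, which mainly increases numbers and the maturation marker MSP1. If you chiefly want the host response to large, mature schizonts, use IWP2 at 0.5 µM. It increases size, DNA content and MSP1 without clearly adding to numbers. Each gives a partial benefit, so allow enough wells for collection.
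3. Introduce the chosen compound on the day after plating and renew it daily.
4. Take the cells off treatment for a three-hour inoculation in medium with 10% heat-inactivated human serum.
5. Put back the B27 medium and additive, and continue daily feeding until collection. With IWP2 in particular, keeping infected cultures in conventional serum-containing medium removes the benefit.
6. Give any mock-infected controls identical additive, solvent and medium changes. These compounds act on host signalling, so unequal treatment would confound the expression comparison.

If your design requires a mixture: Do not assume that two or three helpful compounds will work together, because the performance of smaller combinations isn't established. Test the mixture alongside your chosen single additive, holding donor, parasite batch and solvent constant, and compare schizont size and number per well on day five before paying for sequencing.

Action: With infected cells in short supply and schizonts small, prepare the profiling plates in B27 medium with DAPT alone.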